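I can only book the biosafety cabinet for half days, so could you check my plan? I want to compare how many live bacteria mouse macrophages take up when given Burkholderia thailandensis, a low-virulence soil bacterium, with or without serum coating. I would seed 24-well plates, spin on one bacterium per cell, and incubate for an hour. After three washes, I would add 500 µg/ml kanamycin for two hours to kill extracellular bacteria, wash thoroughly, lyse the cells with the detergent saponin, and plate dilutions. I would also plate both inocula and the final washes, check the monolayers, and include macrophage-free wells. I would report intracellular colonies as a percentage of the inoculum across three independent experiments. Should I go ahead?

Kanamycin is the first thing to consider, because B. thailandensis pumps out aminoglycosides, and extracellular survivors would be counted as uptake. If you added 200,000 bacteria and 5% entered cells, just 1% of the inoculum surviving outside would inflate your count by a fifth. However, 500 µg/ml is high enough to be effective against ordinary laboratory strains, and three washes remove most free bacteria beforehand. Your macrophage-free wells will reveal survivors stuck to plastic, while the final washes will reveal those in suspension, so this is already covered.

Serum could also distort the comparison by killing or clumping bacteria before they reach the cells. Either would lower the colony count of the coated suspension, but you are plating both inocula, so you would see a substantial loss, and each condition has its own denominator. Spinning the bacteria down also reduces differences in how quickly they settle.

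Then there is what happens inside the macrophages. This organism can multiply in the cytoplasm and eventually fuse or kill cells, letting antibiotic in. Three hours at one bacterium per cell leaves limited opportunity for that, and your monolayer checks would catch appreciable cell loss. Kanamycin enters intact cells slowly, so two hours should largely spare internalized bacteria. Some will be killed by the macrophages themselves, but early live recovery is the appropriate measure for your question.

At harvest, carried-over antibiotic or detergent could suppress colonies. Yet even if each wash left 5% of the liquid behind, three would reduce the kanamycin to about 0.06 µg/ml, far below an inhibitory level. Saponin acts on cholesterol, which macrophage membranes contain and these bacteria lack. As for your booking, three hours of incubation plus roughly an hour of handling makes a full but workable half day.

I am fairly confident that this will give you a sound comparison, with the three independent experiments serving as your replicates. Go ahead as planned.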